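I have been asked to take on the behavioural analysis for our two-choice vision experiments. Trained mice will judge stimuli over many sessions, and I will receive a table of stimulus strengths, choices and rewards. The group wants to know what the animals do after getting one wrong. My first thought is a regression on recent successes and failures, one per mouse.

What would a positive error weight tell me? A mouse that stops attending and favours one side would keep making the same mistake without reacting to it. That is the likely reason pooled fits show repetition. In head-fixed male C57BL/6J mice on random wheel tasks, engaged trials actually lean toward switching, so I should check ours.

I'll fit seven lags and watch for error weights that stay positive and flat. I also need engagement per trial. A GLM-HMM would do, giving each hidden state its own logistic dependence on stimulus and bias. I'll use several starts, compare one to four states on held-out sessions, and call the psychometrically steep ones engaged. With a posterior threshold around 0.8, I'll sort current and past trials by state and refit, keeping true lags.

Could my sorting invent switching? It might, by stripping out repeats. So I need simulated mice with shifting states and no history effects, analysed from scratch.

The group will get pooled and per-state weights, and I'll say the mice switch only if they beat that control.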